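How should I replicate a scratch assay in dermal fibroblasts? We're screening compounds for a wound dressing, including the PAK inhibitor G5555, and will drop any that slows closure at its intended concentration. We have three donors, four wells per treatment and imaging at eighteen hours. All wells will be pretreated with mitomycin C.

People will ask about proliferation, but your mitomycin deals with that.

A blocked kinase remains available for binding, which can complicate migration experiments. Inhibited PAK, like kinase-dead PAK, seems to act as a scaffold that overactivates PI3K in fibroblasts. Labs don't all agree, so anyone claiming that movement requires PAK catalysis should check phospho-AKT and cortactin rings, and try PI3K co-inhibition.

You, however, will drop a compound for slowing closure by any route. The scaffold effect may well occur, but it would be part of the drug's real action and couldn't make your decision wrong.

Replicate as usual. Run each donor with its own vehicle control, randomise well positions, and average the four wells. Then report the drug-minus-vehicle difference with its confidence interval, counting the donors as three biological replicates.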